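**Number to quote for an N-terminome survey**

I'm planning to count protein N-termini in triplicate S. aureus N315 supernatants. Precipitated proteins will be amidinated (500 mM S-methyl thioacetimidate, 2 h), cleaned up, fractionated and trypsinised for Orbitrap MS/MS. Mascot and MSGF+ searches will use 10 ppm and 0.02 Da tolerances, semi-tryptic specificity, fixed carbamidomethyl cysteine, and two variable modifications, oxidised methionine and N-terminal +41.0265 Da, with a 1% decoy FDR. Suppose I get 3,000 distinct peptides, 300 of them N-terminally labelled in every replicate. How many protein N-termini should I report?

I'll follow one protein through this. It is secreted, precipitated and then spends two hours in concentrated thioacetimidate. Its free N-terminus gains 41.0265 Da, but so does nearly every lysine side chain. Trypsin later passes over those modified lysines and cuts mainly after arginine. The resulting peptides reach the Orbitrap with their lysines still labelled, yet the search allows that mass only at the N-terminus.

If I am an internal peptide with one lysine, I have a free N-terminus and one label. My precursor mass exactly matches the same sequence labelled at its N-terminus, which is the only placement the software can offer. If my lysine is near the front, most of my fragments match too, so I can score well as a false protein start. Tight tolerances cannot separate identical precursor masses, and the decoy FDR offers little protection because my sequence is correct. I will also make the same mistake possible in every replicate.

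If I am a true N-terminal peptide containing lysine, I carry at least two labels, so I will usually go unidentified. Secreted staphylococcal proteins are often rich in lysine, and internal peptides greatly outnumber terminal ones. Both errors could therefore be substantial, and I cannot assume they cancel.

I would not report 300, and I cannot derive a corrected count from these totals. I would search the existing data again with +41.0265 Da on lysine, fixed or initially variable to check completeness, keeping the N-terminal label variable and using semi-specific cleavage after arginine. I would require fragments that distinguish the N-terminus from nearby lysines, scrutinise starts immediately after arginine, and estimate the FDR within the labelled subset. Then I would merge peptides sharing a protein and start position, and report the number of unique sites reproduced in all three cultures.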